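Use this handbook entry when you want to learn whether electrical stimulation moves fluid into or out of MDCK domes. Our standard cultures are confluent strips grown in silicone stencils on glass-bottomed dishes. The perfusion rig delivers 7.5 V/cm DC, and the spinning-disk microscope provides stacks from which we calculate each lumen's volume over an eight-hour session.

Most people first stimulate untreated domes and read shrinkage as outward transport. However, the field also makes the monolayer migrate, which can empty domes that would otherwise fill, probably by disrupting their rims.

1. Find the LY294002 dose that stalls flat monolayers in this field. Partial PI3K inhibition near 25 µM is the starting point, since excess can reverse migration.
2. Peel away the stencil, preincubate for an hour, and keep the drug in the perfusate, because absorption or washout lowers the dose.
3. Include stimulated and sham dishes, both treated and untreated, to separate drug effects from field effects.
4. Capture each dome and its neighbors in 1 µm slices every ten minutes, so that you have both motion and volume relative to baseline.
5. Infer transport only where local speed falls below a sham-derived cutoff chosen blind to volume, because stalling can be patchy. List other domes separately.
6. Compare with treated shams and plot volume change against speed. Expect inflation at low speeds, but verify it, since support comes from one cell line and one inhibitor.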